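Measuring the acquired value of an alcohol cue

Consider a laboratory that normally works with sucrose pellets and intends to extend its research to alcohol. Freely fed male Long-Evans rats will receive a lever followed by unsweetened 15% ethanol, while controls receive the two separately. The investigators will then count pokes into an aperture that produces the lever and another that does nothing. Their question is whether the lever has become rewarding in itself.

The single session that commonly reveals conditioned reinforcement with food can fail to reveal it here. With the ethanol lever, active-aperture preference is restricted to sign-trackers, animals that interact with the lever during conditioning, and to some sessions after the first. A short familiarization with the apertures does not assure earlier detection.

The design therefore needs about four tests on successive days. Classify the rats, mount the lever in place of the fluid port between the two apertures, and withhold ethanol. Deliver a 2.5-second lever presentation for each of the first three active responses, then switch to variable ratio 2. Sessions last 30 minutes from the first active response, or 60 minutes in its absence.

Contrast the groups on active minus inactive responses, using prespecified, multiplicity-corrected comparisons. Pressing the earned lever indicates attraction and cannot substitute for this measure. As findings are not uniform among laboratories, inspect the first cohort's daily group means and confidence intervals, with sign-trackers displayed apart. Complete the series before ruling on the cue's value.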